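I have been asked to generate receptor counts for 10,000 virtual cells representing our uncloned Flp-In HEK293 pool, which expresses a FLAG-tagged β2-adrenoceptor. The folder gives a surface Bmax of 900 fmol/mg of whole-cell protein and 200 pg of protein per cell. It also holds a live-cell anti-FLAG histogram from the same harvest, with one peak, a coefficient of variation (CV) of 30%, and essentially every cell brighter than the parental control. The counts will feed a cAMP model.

What do I need besides the mean? If I knew only the integration site and antibiotic resistance, I would have to try broad mixtures, because some receptors give pools ranging from undetectable to very bright. But this harvest has been stained, and it forms one tight positive peak. The ordinary narrow distribution is right.

My mean is 0.602 × 900 × 200, or about 108,000 receptors per cell. I will draw 10,000 lognormal values with that mean and a 30% CV, then pass them to the cAMP model.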